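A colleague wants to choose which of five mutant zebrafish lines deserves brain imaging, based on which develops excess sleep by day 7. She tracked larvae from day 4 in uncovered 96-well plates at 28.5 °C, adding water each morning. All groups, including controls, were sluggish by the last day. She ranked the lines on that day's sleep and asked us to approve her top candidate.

The ranking is premature because the controls faded too. Her wells grew saltier between refills and were then suddenly diluted, a plausible but unproven cause of sluggishness.

She should repeat the run with wells filled to the rim, rims dried, and optical qPCR film pressed on and left throughout. Larvae of this age tolerate sealing, despite the apparent suffocation risk. She should load extras and exclude wells with bubbles, which disrupt tracking. Siblings in a refilled open plate would show whether sealing helps. Imaging should wait until controls remain lively through day 7.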